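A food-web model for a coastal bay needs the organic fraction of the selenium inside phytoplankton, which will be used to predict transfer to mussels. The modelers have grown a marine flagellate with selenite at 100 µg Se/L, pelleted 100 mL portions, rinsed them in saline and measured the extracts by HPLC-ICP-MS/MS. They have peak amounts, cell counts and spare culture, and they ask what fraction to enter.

The pellets were rinsed only in saline, after growing in medium that holds 1 ng of selenium per 10 µL. Let O be organic selenium, I internal selenite, M selenite in trapped medium and B surface-bound selenite. The model needs O/(O + I), but the extract gives O/(O + I + M + B), which is smaller.

If each wash leaves a fraction r of the old liquid, n washes reduce M to Mrⁿ. Dilution need not remove B. That calls for a competitor at the surface, which is probably how phosphate acts.

Therefore, centrifuge the spare culture and wash three times in chilled 25 mM sodium phosphate, 0.6 M NaCl and 2.4 mM NaHCO₃ at pH 7.5, spinning at 3,800 × g for 10 minutes at 4 °C. Snap-freeze the pellets.

Because B may never enter a rinse, verification must use extracts. Across one, two and three washes, with and without phosphate, selenite per cell should approach a floor S while O stays constant. Enter O/(O + S), noting that S is putative, wash-resistant selenite and may still include some external material.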